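Someone modelling how people relearn a reach would assume that matching the average learning curve vindicates the model. Yet noise in movement planning probably grows during fast learning. Hold it constant, and the fit blames too much on movement execution while the curve still looks right.

Probing arteries with a tiny cantilever is similar. Assume a sugary coat everywhere, and bare patches come back as thinly coated, stiff cells. In both readings, an imposed assumption distorts whatever remains adjustable.

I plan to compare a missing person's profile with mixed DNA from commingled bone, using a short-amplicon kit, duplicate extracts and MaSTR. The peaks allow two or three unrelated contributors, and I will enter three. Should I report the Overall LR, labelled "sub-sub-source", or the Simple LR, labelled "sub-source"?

My imposed assumption is the count. If it is too high, the fit must invent a contributor, much as it invents a coat, and a stranger could gain support. The Simple likelihood ratio probably lets him match different components at different loci. With good DNA and one contributor too many, it exceeds 1 for non-contributors while Overall stays below or near 1. For bone, I can only suspect the same.

Unlike in my reading, the choice of output matters too. I'll report Overall, which, despite its label, averages whole-profile ratios over positions and so addresses whether someone contributed at all. I'll run both counts, and test non-contributors against known, similarly degraded mixtures deliberately overcounted by one.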